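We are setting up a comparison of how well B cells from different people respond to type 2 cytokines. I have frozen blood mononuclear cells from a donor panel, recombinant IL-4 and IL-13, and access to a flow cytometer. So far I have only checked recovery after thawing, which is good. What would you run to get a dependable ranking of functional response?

The usual first choice is a quick phospho-STAT6 stain, but it can flatter poor responders. Some people make more of a short IL-13Rα1 isoform that gets STAT6 phosphorylated while blunting the gene expression that should follow. I would let CD23 induction decide the order.

1. Enrich B cells by negative selection. On a few donors, test doses around 20 ng/mL at 24 and 48 hours, avoiding conditions that make nearly everything CD23-positive.
2. Give every donor parallel cytokine and medium-only cultures, normally for 24 hours, then stain for viability, CD19 and CD23.
3. Subtract the medium-only percentage of CD23-positive live B cells from the stimulated percentage, and rank the differences. Starting CD23 fades in culture, so it cannot serve as your baseline.
4. Run 30-minute phospho-STAT6 separately to spot donors who signal but fail to induce. Investigate them by RT-qPCR for each isoform, using RNA taken when you read CD23.
5. Recheck your top and bottom donors from new vials.

Evidence in donors is thin and confined to IL-13. IL-4 has a second receptor that bypasses IL-13Rα1, so compare the readouts for each cytokine yourself.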